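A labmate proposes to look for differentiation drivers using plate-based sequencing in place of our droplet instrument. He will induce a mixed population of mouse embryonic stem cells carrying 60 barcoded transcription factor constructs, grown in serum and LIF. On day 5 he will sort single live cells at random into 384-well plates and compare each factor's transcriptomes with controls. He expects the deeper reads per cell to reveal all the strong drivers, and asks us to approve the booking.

Deeper reads cannot recover cells that never reach a well. In these cultures, many potent factors shift the transcriptome within a day, and some are then barely present by day 5. A random sort at that point will yield fewer hits than one on day 1, even if most constructs turn up. He should score distance from controls with cell counts alongside, and individually retest early hits that later disappear. Book the main sort for about 24 hours after induction, and save some plates for slower responses, say at day 3.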